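A DNA pulldown is meant to collect the proteins that a transcription factor recruits. I read today that recovery can drop as more factor is loaded, even before the DNA is full. Perhaps escaped factor keeps the partners in solution.

My other reading concerned microbes that convert acid to alcohol through an aldehyde. A slow first enzyme can outproduce a fast one in a fermenter, possibly by sparing cells an aldehyde build-up. The chemistry differs, but both outputs peak short of maximum effort.

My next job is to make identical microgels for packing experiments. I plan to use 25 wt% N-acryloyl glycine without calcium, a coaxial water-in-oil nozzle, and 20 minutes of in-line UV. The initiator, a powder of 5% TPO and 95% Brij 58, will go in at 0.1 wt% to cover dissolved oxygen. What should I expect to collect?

I too am choosing a surplus on faith, and a surplus can disrupt neighbouring steps. My powder stands where the extra factor and fast enzyme stood. Its particular cost is small beads of very mixed sizes, probably because all that surfactant makes the stream jet. I could then mistake disordered packing for an effect of softness.

I couldn't have deduced the working dose from oxygen arithmetic, which predicts failure: 0.001 wt% cures this concentrated monomer in about 20 minutes and permits uniform droplets. I'll start there, retain the monomer level and exposure, and check conversion by FTIR. Before packing anything, I'll measure 100 beads in oil, aiming for a coefficient of variation under 10%.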